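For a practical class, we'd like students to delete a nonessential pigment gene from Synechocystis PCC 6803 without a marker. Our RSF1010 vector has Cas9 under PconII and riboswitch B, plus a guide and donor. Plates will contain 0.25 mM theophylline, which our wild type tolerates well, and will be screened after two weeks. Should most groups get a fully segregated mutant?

Best answer. People often ask about inducer toxicity, but your strain tolerates that dose.

I'd be more concerned that a gently expressed tool has a large task to complete. Keeping expression down makes a toxic construct easy to introduce, and that early success says nothing about whether there's enough activity once it's switched on.

Each of your cells has around twenty chromosomes to edit, and PconII constructs do this inefficiently, probably because they don't make enough Cas9. I'd expect many groups to find wild-type or mixed colonies, and to conclude that their technique was at fault.

Before term, replace the promoter region with Ptrc, its 5′ UTR and the constant region, keeping riboswitch B and untagged Cas9. The strong promoter provides the output, while B holds down leak. Have students suspend fresh transformants to an OD730 of 0.2 and plate fivefold dilutions with and without inducer. They should see heavy killing, and can screen the green survivors. Efficiency varies with the edit, so rehearse yours. Add PnrsB driving LVA-tagged MazF too, and they can finish by curing the vector on nickel.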